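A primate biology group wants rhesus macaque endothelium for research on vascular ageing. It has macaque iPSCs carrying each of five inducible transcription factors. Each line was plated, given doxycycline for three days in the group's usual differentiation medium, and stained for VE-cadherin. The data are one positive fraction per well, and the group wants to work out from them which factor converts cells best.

Start with what generates a positive cell. Factor f acts on a cell in base medium m with handling history h, so the measured fraction is p(f, m, h). The group has varied only f.

That would suffice if culture conditions preserved the order of factors, but they need not. In human cells, sparse replating can raise SOX17's score roughly tenfold without added growth factor. Exchanging LaSR basal for plain DMEM/F12 can roughly triple ETV2's score without passaging. A small p therefore cannot distinguish a weak factor from unsuitable conditions, and both m and h must vary for every f.

To vary m, begin induction at about 10% confluence in LaSR basal, mTeSR and plain DMEM/F12, with near-confluent wells for comparison. Fix the maintenance medium and added growth factors.

To vary h, leave one set in each medium untouched. Dissociate its twin with Accutase on day 2 and replate at about 18,000 cells/cm² on laminin-511 fragment, with 5 µM Y-27632 and continued doxycycline. Run uninduced controls for both. Harvest together and score VE-cadherin, CD34 and CD31 individually.

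Next, allow for cell loss, which can raise a percentage without producing more endothelium. If N cells were seeded, a fraction r of the suspension was replated, and H cells were harvested, the pH positive cells descend from rN starters. Hence:

Yield per starting cell = (p × H) ÷ (r × N), with r = 1 for untouched wells.

Rank each factor at its own best condition, using purity and yield. Before dropping one, verify expression, titrate doxycycline and compare three, four and five days of induction.

These settings are only starting points for macaque cells. Even in humans, the replating evidence comes mainly from one SOX17 line, so repeat the comparison in a second macaque line.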